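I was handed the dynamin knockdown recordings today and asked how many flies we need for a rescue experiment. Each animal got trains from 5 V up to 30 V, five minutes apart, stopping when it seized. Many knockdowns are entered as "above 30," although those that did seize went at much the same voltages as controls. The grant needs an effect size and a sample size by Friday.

My first thought is to fit a censored model and power the rescue on the threshold shift. But that assumes failed trains leave a fly unchanged. Weak trains can apparently prevent later seizures, even five minutes on, and more strongly in some genotypes. Those ordinary responder voltages make me uneasy. I might be budgeting to rescue a threshold shift that doesn't exist.

The spreadsheet cannot settle this, since every fly reaching 20 V had already received three trains. The evidence for protection is slim, too, so I need my own check.

I'll randomize fresh knockdowns and controls between our usual series and one using just 20, 25, and 30 V, provided 20 V is well above where responders usually seize. Single pulses will confirm that the giant fiber pathway still works. Then I'll compare fractions seizing by 30 V, which should match within a genotype if thresholds are fixed.

If resistance survives both schedules, I'll size the rescue from those fractions. If it vanishes with the high start, our aim needs rewriting around schedule dependence, with both arms budgeted.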